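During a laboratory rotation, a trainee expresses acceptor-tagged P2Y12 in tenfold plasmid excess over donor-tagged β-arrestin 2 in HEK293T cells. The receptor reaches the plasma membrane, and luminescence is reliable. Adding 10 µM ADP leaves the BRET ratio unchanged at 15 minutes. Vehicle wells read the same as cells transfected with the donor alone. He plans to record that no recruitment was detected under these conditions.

Question 1. Flat responses are usually read as no recruitment, but when does that fail?

It fails when excess constitutively active receptor has already bound arrestin, raising the baseline. Receptor DNA then needs titrating downward, guided by agonist and inverse agonist responses.

Question 2. Does that apply here?

No. Vehicle minus donor-only BRET is zero, so no basal recruitment is hiding a response.

Question 3. What should he do?

He should record the result as planned. It applies to these constructs and conditions, and its explanation lies elsewhere.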